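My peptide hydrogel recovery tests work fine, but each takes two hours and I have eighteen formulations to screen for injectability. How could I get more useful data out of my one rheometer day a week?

Screen with a short test and save the two-hour protocol for your best three.

1. Beforehand, gel each formulation in a syringe, inject through your intended needle into a vial and invert. Drop any that clog or stay liquid.
2. Give survivors about 20 minutes each, using a solvent trap: five minutes settling, one minute at about 700% strain, ten minutes recovering at about 0.5% and 1 Hz, then cleaning. Fibrillar gels can flow and heal at 100% because much of the network probably survives, yet recover poorly from larger strains. Treat 700% as a starting point, use the same strain for all, and watch for slip or ejected sample.
3. Rank by G′ and percentage recovered at one and ten minutes, checking in your existing curves that such early readings predict the final values.

Even all eighteen would take about six hours, leaving time for repeats. Next week, inject the finalists straight onto the plate, since needles shear much harder than step strain does.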